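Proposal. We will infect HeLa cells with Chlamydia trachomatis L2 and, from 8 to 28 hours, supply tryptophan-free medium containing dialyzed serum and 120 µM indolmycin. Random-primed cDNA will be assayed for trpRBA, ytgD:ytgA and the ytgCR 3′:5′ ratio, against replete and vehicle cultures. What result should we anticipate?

Review. A single treatment level always makes me ask whom it was chosen for, since one suited to an easy response can leave a harder one invisible. A vector dilution that labels hippocampal neurons, for example, can leave cerebellar neurons unlit. The equivalent here would be medium withdrawal alone, which induces trpRBA about 100-fold without depleting the 3′ end of ytgCR, probably because some tRNA stays charged.

That false negative requires a mild treatment, however, and yours already blocks tRNA charging, at a dose and timing that work for this gene and host. Expect trpRBA to rise relative to replete cultures, and both ratios to fall relative to the controls. Proceed as proposed.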